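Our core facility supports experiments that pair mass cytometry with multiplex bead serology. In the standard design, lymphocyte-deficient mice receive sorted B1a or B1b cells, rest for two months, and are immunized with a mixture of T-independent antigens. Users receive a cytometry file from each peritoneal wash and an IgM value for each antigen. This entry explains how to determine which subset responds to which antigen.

Each bead signal comes from a graft that has had weeks to change. B1a grafts can become partly CD5-negative, while B1b grafts usually keep their phenotype. Comparing cohorts, even per total B cell, can thus erase a subset difference on any instrument.

1. Count live wash cells before staining, because acquisition loses many cells.
2. Define B1 cells with CD5 excluded from gating or clustering, then split them using wild-type and staining controls. This keeps CD5-negative cells in view.
3. Multiply each subset's fraction of live events by the wash count in every mouse. These two numbers matter most, as they show what the animal really carried.
4. Display the numbers by cohort. Drift is sparsely documented and not seen uniformly across labs, so establish whether yours drifted.
5. For each antigen, plot IgM against each number and examine rank correlations within cohorts. Pooled trends can mislead, and one antigen's pattern need not apply to another.
6. Repeat with total B1 number, because an equally good relationship points to general engraftment.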